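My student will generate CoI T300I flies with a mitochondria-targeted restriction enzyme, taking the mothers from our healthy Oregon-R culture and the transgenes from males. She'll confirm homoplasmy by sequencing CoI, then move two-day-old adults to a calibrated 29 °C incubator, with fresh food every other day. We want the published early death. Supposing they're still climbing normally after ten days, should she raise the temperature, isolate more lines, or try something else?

All her verification covers a single gene, although she is replacing the entire genome in which the mutation was first described. Where an effect needs two variants, and one of them is harmless by itself, it is easy to copy the famous one and leave the quiet one behind. Further isolates from the same source will all have the same omission.

Every line she recovers will have your Oregon-R culture's mtDNA, because the fathers supply none. Healthy mutants could tempt her to reject the published result, while extra heat would merely test a different stress.

Have her sequence CoIII first. T300I is temperature-lethal if that gene encodes leucine at residue 109, and essentially normal if it encodes proline, as it does in most stocks. Better still, read it now, since the stock's name won't tell you which you have.

If it is proline, she should keep any mutants as a suppressed comparison and start again from a homoplasmic leucine donor, choosing the closest match to the original across the mitochondrial coding region. Test your germline drivers, as the original donor was one. Cross donor females to enzyme-bearing males, confirm both sites, backcross all lines to one nuclear background, and pilot for death within five days at 29 °C.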